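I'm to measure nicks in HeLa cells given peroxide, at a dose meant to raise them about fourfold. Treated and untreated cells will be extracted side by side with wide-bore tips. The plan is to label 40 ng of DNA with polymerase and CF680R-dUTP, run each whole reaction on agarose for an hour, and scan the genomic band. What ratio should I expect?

The obvious worry is nicking during extraction, but gentle, matched handling is already provided for. I'm less comfortable that everything in the tube goes onto the gel, with only distance travelled to say what is product. Unlike molecules can move at one speed, and then get a single name. A guanine-rich DNA strand folded on itself can run alongside assemblies of several strands, and be mistaken for one.

Here I would be mistaking unincorporated fluorescence for labeled nicks. If it equalled the untreated sample's true signal, four against one would become five against two, and I'd report 2.5-fold. That is only an illustration, since I don't know our background, but I should expect the plan to understate peroxide's fold effect.

The source is known: CF680R-dUTP stocks hold fluorescent impurities that run at the genomic position, far behind the free nucleotide. I'll add a P30 gel-filtration spin column between stopping and loading. No-DNA and no-polymerase controls, with the full amount of dye, will go on the gel both with and without that cleanup. If the cleaned ones aren't nearly blank, I'll purify again before calculating any ratio.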